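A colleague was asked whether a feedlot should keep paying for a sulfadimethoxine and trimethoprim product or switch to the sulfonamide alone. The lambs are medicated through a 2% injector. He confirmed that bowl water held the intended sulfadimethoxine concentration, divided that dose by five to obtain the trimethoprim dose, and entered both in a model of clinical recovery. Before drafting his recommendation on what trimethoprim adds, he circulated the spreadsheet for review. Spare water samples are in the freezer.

The recommendation should wait, because nothing here shows how much trimethoprim the lambs drank. Dividing by five assumes that the bottle's ratio reached the bowls. Trimethoprim can arrive at roughly 5% of target alongside nearly all the sulfadimethoxine, probably because it precipitates. Fresh, uniform stock and an organic diluent do not exclude this. The model could therefore dismiss a drug that was scarcely delivered.

The priority is to assay the frozen samples for trimethoprim, provided storage has preserved it. Then check delivery during the next course.

1. Divide each bowl target by 0.02 to obtain its stock concentration. Published solubility can flag trouble at this fiftyfold strength, but delivery may be below even what saturated stock would supply.

2. Hold stock in feedlot water, at shed temperature, for a full renewal interval.

3. Assay both drugs in the stock and several bowls before each renewal and about 1, 4, 8 and 12 hours later.

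4. Divide each result by its target. Two low values early on suggest filling lines, which can take 12 hours. One persistently low drug indicates selective loss, which comparing stock with bowls will locate.

5. Rebuild each daily dose by summing concentration (mg/L) times intake (L/kg) over the intervals. Enter any unassayed drug as "not determined", footnoting its nominal dose and warning that delivery may have been far lower.

6. Look for deposits daily. Flush afterwards and continue sampling, since trimethoprim can persist for three days or more.

If delivery is poor, try weaker stock at a higher injector setting, or another formulation, and reassay. Evidence on the size of the loss is narrow, so do not simply multiply the existing column by 5%. Finally, check plasma before attributing any benefit to both drugs, because weaned lambs get very little oral trimethoprim into their blood even when dosed directly.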